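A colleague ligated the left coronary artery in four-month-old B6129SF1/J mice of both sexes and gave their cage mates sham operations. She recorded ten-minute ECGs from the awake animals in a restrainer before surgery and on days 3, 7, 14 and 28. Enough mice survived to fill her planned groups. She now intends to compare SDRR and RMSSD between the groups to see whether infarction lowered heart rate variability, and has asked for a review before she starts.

Her plan is sound, and she should go ahead.

Recordings like these can mislead when the mice are C57BL/6. Restraint leaves that strain with so little variability that even a large infarct barely lowers it. Her mice, however, are C57BL/6 × 129 F1 hybrids. Such hybrids start about three to four times higher and can fall by roughly 60–80%. Their cost is that about half die after infarction, and her groups are already filled. She has no reason to change strain or add a cohort.

The analysis can proceed as usual.

1. Check the detected R peaks, and exclude movement artefacts and ectopic beats by the same rules in both groups, blind to the operation.
2. For each recording, calculate SDRR as the standard deviation of the RR intervals. For RMSSD, square the differences between successive intervals, average them and take the square root.
3. Plot the preoperative values to see their level and whether the groups started alike. Laboratories report mixed results, so her own baselines are the check that these mice had variability to lose.
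4. Compare infarcted with sham mice across the four postoperative days, allowing for repeated measurements of each animal. Her schedule rightly omits day 1, when surgery and analgesia disturb the recording.
5. Report the differences with confidence intervals, along with deaths in each group. The expected fall rests on limited evidence, and against shams it may be smaller.
6. Report heart rate too, without taking an unchanged rate to mean unchanged autonomic tone. A chronically infarcted heart has a slower intrinsic rhythm, which may offset sympathetic acceleration.

If both measures are lower in the ligated mice than in the shams, she can draw the ordinary conclusion that infarction reduced heart rate variability.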